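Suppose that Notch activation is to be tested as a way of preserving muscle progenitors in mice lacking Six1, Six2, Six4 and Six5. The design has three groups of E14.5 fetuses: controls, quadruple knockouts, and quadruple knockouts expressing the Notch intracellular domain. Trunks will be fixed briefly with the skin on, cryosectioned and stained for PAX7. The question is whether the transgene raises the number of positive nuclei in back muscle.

A rescue is measured against the mutant baseline, so establish that baseline first. In quadruple knockouts prepared this way, citrate retrieval with Triton can miss PAX7+ cells that cold acetone reveals, even while controls stain well. The evidence is anecdotal, but the consequence here is serious. If the transgene merely made existing cells easier to stain, it would appear to have preserved them.

Begin by dissecting all three groups identically, treating the skin the same way in each. Fix in 4% paraformaldehyde for 15 minutes at room temperature, and cut cryosections at 10–12 µm.

Next, divide adjacent sections from every group among three treatments. Give the first set pH 6 citrate at 95°C for 15 minutes, followed by 20 minutes of cooling. Give the second acetone at −20°C for 10 minutes, followed by 10 minutes of air-drying. Give the third both treatments. Block in 0.5% Triton with 5% horse serum and stain for PAX7, including a no-primary control for each condition.

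Judge the treatments on the mutant sections. Acetone is helping if it reveals nuclear signal that is absent from both the citrate-only and no-primary sections. If nothing appears under any treatment, check an independent progenitor marker before recording a baseline of zero. Pax7 RNA cannot settle this alone because it may fall with the protein, and lineage reporters also label descendants that have differentiated.

Expect a low baseline even with good staining. Progenitors in this mutant's back muscle differentiate prematurely, becoming scarce by E14.5 and undetectable by E18.5, so older fetuses are unsuitable for choosing a treatment.

If citrate performs equally well in matched tissue, keep it. If acetone, alone or with citrate, reveals additional cells, apply that treatment to all three groups, and only then count for the effect of Notch.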